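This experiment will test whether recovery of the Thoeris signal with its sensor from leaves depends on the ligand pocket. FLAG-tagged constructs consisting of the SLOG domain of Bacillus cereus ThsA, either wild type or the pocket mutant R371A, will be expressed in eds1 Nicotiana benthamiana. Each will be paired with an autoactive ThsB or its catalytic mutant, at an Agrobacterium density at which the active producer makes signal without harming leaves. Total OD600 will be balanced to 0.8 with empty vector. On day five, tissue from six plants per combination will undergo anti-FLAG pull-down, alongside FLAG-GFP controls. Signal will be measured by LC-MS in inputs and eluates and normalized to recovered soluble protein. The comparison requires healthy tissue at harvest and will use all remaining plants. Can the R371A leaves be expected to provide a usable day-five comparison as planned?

Leaf health could depend on the pocket if the wild-type domain soaks up a signal that is harmful when free. R371A should bind poorly, leaving more of the ThsB product available to act on the plant over five days. At a damaging producer dose, wild-type leaves might therefore be protected while the mutant leaves collapsed, removing the very comparison that is needed.

The chosen density, however, is one at which the active producer makes signal without harming leaves. Tissue health thus does not rely on sequestration, and a leaf expressing a nonbinding domain should resemble one expressing the producer alone. The same fact limits concern about NAD consumption by ThsB. Balancing to an OD600 of 0.8 with empty vector keeps the bacterial load ordinary and equal without raising the producer dose.

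Neither sensor construct supplies an obvious new source of injury. Full-length ThsA depletes NAD through its SIR2 domain, which these SLOG-only constructs lack. The eds1 background also disables the main route by which TIR-derived signals trigger plant immune cell death. There is consequently no good reason to expect selective damage in the R371A combination.

The mutation might reduce folding or accumulation, making a poor protein yield look like poor binding. Normalization to recovered soluble protein addresses moderate differences in yield, although it cannot prove identical folding. Input measurements will show whether unbound signal was degraded or otherwise less abundant in mutant leaves, so reduced supply need not be mistaken for reduced capture. FLAG-GFP measures nonspecific carryover, and catalytically inactive ThsB establishes the background without production. Signal that washes off a weakened pocket is part of the effect being tested.

The R371A leaves can reasonably be expected to be healthy and usable on day five. Confidence is good for tissue health and somewhat lower for equal protein recovery, which the design does not require. A pilot would consume scarce plants to address a risk that the dose already covers, and the experiment should proceed as planned.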